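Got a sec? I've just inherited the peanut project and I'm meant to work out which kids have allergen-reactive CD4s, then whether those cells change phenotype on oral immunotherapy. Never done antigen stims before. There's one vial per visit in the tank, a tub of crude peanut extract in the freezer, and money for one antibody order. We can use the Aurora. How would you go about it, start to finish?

I'd use a CD154 activation assay, and leave the study vials alone until it works on spare allergic and nonallergic donor cells.

Order a viability dye, CD3, CD4, CD8, CD14, CD19, CD154, CD69, CD137, CD45RA, CD27, CRTH2, CD161, CD49d, CCR6, CXCR5, CD25 and CD127, plus blocking anti-CD40 to keep CD154 on the surface. Have your core check the panel first, then titrate it and prepare unmixing controls. Test the extract for endotoxin, titrate around 100 µg/mL and freeze aliquots. If background stays high, deplete the endotoxin or use Ara h peptide pools.

Thaw all of a child's visits together, alongside a reference donor, and rest overnight. Plate 1 to 2 million cells per well, add anti-CD40 at 1 µg/mL, and stimulate for about six hours with medium, peanut or SEB. These cells are rare, so aim for 5 million or more each for medium and peanut, with only a few for SEB. Choose 18 hours if the pilot shows the extract needs longer.

Define responders beforehand, for example CD154+CD69+ memory CD4s at three times background with at least 20 events. Then track net frequency per million CD4s and the proportion that are Th2A (CRTH2+CD161+CD49d+, CD27 negative), which tends to fall on therapy. Only phenotype samples with enough events, ideally 50 or more.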